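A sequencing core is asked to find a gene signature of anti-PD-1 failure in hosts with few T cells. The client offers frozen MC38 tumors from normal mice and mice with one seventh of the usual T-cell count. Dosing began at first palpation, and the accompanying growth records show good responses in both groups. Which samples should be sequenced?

**1. Can these samples define failure?**

No. Tiny MC38 tumors can respond despite severe depletion, concealing the defect.

**2. What should precede sequencing?**

Compare anti-PD-1 with isotype in both hosts across starting sizes, including 100–200 mm³. Laboratories get conflicting results there, so check locally.

**3. What if large tumors resist even in controls?**

Give all arms local radiation and cisplatin before antibody. Controls may then benefit while depleted mice do not. Support is limited, so confirm that separation before collecting tissue. The signature would describe failure after chemoradiotherapy.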